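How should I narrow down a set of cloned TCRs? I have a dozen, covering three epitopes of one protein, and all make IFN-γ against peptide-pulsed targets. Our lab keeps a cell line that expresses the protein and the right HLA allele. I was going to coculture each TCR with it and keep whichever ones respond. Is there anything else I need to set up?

**Best answer:** Add more targets now. One line can present some epitopes well and others so poorly that every TCR against them looks dead. Low antigen combined with modest avidity may cause this, and cell background may contribute. Pulsing skips processing, so it gives no warning.

Use at least two unrelated backgrounds carrying your HLA allele and full-length antigen, including a high expresser, each with an antigen-negative counterpart. Reject a nonresponder only on a target that specifically activates another TCR against the same epitope. If an entire epitope group fails, raise expression and change background.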